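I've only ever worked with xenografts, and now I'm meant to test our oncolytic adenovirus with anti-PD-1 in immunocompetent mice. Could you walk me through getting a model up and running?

Choose the tumor line first, because human adenovirus replicates poorly in most mouse cells. Assuming yours is an E1A-intact Ad5, I'd start with CMT64 in C57BL/6 mice, which is partly permissive and responds poorly to anti-PD-1 alone.

1. Check E1A, payload expression, killing and virus yield in vitro against A549. Keep any line with new E1A expression at 24 to 48 hours, testing up to 1,000 PFU per cell. Even without reporter signal or killing, it may raise MHC I and CD80 and respond in mice, though that needs a treatment pilot. Confirm that any human promoter or payload works in mice.

2. With animal approval in place, pilot growth in five mice using 0.5 to 1 million mycoplasma-free cells subcutaneously. Avoid GFP or luciferase tags, which can provoke rejection. Measure three times weekly, since growth often outpaces xenografts.

3. Randomize at 50 to 100 mm³ to control, virus, anti-PD-1 and combination, with about ten mice each and matching vehicle and isotype injections.

4. Give 10^8 to 10^9 PFU intratumorally in 30 to 50 µL every other day for three doses, injecting slowly to limit leakage.

5. Give 200 µg of anti-mouse PD-1, such as RMP1-14, intraperitoneally twice weekly for two weeks, starting with the second virus dose.

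6. Follow growth and survival, with extra mice for T cell profiling around day 10.

MC38 is a good alternative if you want some baseline anti-PD-1 response. If viral spread is central, consider Syrian hamsters, though checkpoint reagents are limited.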